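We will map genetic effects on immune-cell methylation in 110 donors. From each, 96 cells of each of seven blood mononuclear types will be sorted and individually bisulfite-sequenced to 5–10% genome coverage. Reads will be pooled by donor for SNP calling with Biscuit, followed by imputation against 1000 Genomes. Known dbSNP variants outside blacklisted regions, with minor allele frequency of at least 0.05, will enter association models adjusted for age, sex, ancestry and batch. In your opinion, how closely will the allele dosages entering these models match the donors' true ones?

The dosages should match closely. Pooling 672 cells at 5–10% coverage gives roughly 35–65-fold depth per donor, ample for sampling both alleles.

Bisulfite conversion could undermine this, because an unmethylated C reads as T and can mimic or hide a C/T variant. However, reads from the opposite strand still distinguish G from A at that position, and Biscuit uses this information. Even at the affected sites, roughly half the depth remains informative. Restricting analysis to known, common variants removes most spurious calls, and imputation supports weak genotypes with neighbouring haplotypes.

The expectation therefore holds. Agreement should be in the high nineties percent, slightly lower at C/T and G/A sites, and adequate for association mapping.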